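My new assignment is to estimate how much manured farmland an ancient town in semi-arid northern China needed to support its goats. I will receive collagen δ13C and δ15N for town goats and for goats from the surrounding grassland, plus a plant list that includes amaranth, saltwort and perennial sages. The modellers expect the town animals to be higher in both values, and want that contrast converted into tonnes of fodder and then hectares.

Amaranth on the plant list catches my eye. Wild C4 annuals in this region sit roughly 2‰ above biennial and perennial C3 herbs in leaf δ15N, and amaranth is especially high. I could end up turning weeds into hectares. Published offsets vary by lab, so I'll measure ours on unmanured plants sharing the same ground. I'll scale it by the town-minus-grassland difference in C4 nitrogen share, from δ13C and forage nitrogen content, and subtract that from the δ15N contrast. Without a clearly positive remainder, I won't supply a manured area.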